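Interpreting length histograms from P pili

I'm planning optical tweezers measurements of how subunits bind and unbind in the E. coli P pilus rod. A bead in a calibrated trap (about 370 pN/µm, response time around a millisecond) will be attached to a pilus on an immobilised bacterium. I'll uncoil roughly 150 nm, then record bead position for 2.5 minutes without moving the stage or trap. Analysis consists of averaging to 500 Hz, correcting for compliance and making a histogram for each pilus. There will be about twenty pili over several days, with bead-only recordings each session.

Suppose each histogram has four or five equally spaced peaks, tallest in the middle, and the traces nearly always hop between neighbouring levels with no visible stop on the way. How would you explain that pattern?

The pattern is best explained by single subunits unbinding and rebinding, one at a time, at the boundary between the coiled rod and the uncoiled stretch.

Each identical PapA subunit that leaves the helix adds the same length, roughly 4 nm, so the peaks are equally spaced. Subunits deeper in the rod are held by neighbours on both sides, which makes the boundary subunit the likeliest to move and explains the hops between adjacent levels.

Your stationary trap shapes the envelope. Each opening lowers the force by roughly a piconewton, favouring rebinding, while each closing raises it, favouring opening. The pilus therefore spends most time near the length where those rates balance, and only a few levels are thermally accessible.

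Trap noise alone would give one broad peak, as your bead-only recordings should show, and drift would not produce reversible, equal hops. The absence of visible stops means each transition behaves as a single step at your resolution, with any intermediate lasting less than a few milliseconds.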